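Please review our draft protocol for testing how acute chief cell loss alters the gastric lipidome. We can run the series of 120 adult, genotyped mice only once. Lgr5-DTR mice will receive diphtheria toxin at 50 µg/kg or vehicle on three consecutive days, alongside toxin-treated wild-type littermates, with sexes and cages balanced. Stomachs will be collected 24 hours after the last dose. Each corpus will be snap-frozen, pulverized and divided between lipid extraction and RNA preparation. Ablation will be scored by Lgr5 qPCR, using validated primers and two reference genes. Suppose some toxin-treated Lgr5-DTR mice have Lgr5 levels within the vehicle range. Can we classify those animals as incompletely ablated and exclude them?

Exclusion requires bulk Lgr5 RNA to track the number of surviving target cells. The measurement actually reflects cell number multiplied by expression per cell, relative to the rest of the corpus. Validated primers and two reference genes make technical error an unlikely explanation for missing a large depletion, since a 90% loss should shift the signal by more than three cycles. Toxin-treated wild types control for nonspecific toxicity. Neither separates cell number from expression.

Collection occurs 24 hours after the last dose but 72 hours after the first. Toxin-mediated killing can be well advanced within a day or two, and transcription changes within hours, leaving time for a regenerative response. Lgr5 is a Wnt target expressed at low levels in only a subset of chief cells, so little new transcript is needed to restore the baseline. If 20% of the cells survived and raised expression threefold, the signal would reach 60% of normal, less than one cycle from the vehicle mean and plausibly within its range. Cells newly expressing Lgr5 after the last dose could add more. Results on that rebound differ between labs and its size here is uncertain, but a modest one would suffice.

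A normal value could therefore mean either failed ablation or substantial ablation followed by repair. Because repair involves proliferation and membrane synthesis, excluding these mice could select directly on the lipid outcome. Other chief cell transcripts would not settle the matter, as injured chief cells can downregulate them without dying. Pulverizing the whole corpus removes the chance to count cells, and the series cannot be repeated.

Excluding animals on Lgr5 qPCR thus carries a serious risk of misclassification and bias, and the rule should be dropped. Before freezing, a strip from the same corpus position in every mouse should be fixed for blinded chief cell counts, with any exclusion based on a histological threshold set in advance.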